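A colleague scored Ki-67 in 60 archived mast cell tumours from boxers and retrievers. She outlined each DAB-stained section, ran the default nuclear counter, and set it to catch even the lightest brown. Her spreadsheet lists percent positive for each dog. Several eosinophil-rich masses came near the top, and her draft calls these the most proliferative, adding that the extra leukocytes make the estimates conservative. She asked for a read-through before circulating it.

Rerun the slides with intensity classes, and report strongly positive nuclei per mm² of tumour. The estimates would be conservative if the leukocytes stayed unstained, but eosinophils and neutrophils often turn light brown nonspecifically. Once they pass the threshold more frequently than the slowly cycling mast cells, they drive the percentage upwards. Total positive density would carry the same error.

She should sample DAB from nuclear centres and begin with a strong limit of under 70, on a scale running from 0 for darkest to 255. Her top-ranked inflamed masses are the best place to refine it. On their overlays, identifiable granulocytes should fall outside the strong class while well-labelled tumour nuclei stay inside.

The spreadsheet should still show percentages and all class counts, because this limit misses lighter tumour labelling. Cases whose inflammatory cells number over 10% of tumour cells need a reliability warning, and the analysis should be repeated without them.

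Those masses might truly proliferate faster. Intensity alone cannot establish cell identity, so KIT/Ki-67 double staining would help settle that.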